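**PCR mix can lyse the cells you want to count**

PCR reagents lyse Neisseria gonorrhoeae. This matters when digital PCR is used to count intact cells or distinguish them from free DNA, for example by scoring wells positive for two distant chromosomal targets as cells. Be alert whenever a protocol puts whole, lysis-prone cells into master mix before partitioning. Adding the cells last and hurrying shortens that exposure but does not remove it.

The reagents' alkalinity is a likely cause of the lysis. The likely cost of premixing is that DNA from broken cells spreads among wells, giving too few cells and too much free DNA. Alternatively, a brief premix could cause too little damage to change the counts.

**Load cells, then mix, then oil**

Loading the cells first keeps them out of the reagents until they are in the wells, whichever ingredient does the damage. It requires a chip that accepts successive additions, such as a suction-loaded array of dead-end wells. For about 2,000 wells holding up to 12 µL altogether:

1. Dilute the culture in fresh medium, such as Graver-Wade, to about 100 colony-forming units per µL.
2. Load 2.5 µL of this suspension alone.
3. Load 8 µL of PCR mix containing 5 µL of 2x master mix, plus primers, probes, BSA, Tween-20 and extra polymerase.
4. Seal immediately with oil, then cycle, including an initial 10 minutes at 95°C.

This gives double-positive counts consistent with the cell input, while culture supernatant gives very few. It is a workable method, though not known to be more accurate than rapid premixing.

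Include supernatant (1,000 × g, 15 minutes) as a free-DNA reference. Even with this loading order, cultures grown without antibiotics show traces of free DNA, probably from autolysis during growth.

**Other bacteria, mixes and chips**

The lysis and this workflow are known for cultured cells of one species, with one PCR formulation and chip design. Do not assume that other fragile bacteria or mixes are safe.

To check your system, split one culture and compare cells-first loading with your usual premixing, in replicate at equal input. Fewer double positives or more single positives after premixing indicate that it distorts your measurement. If your platform allows only one addition, compare its cell counts with plate counts before trusting them.

When you need to tell fragile cells from free DNA and your chip allows it, load the cells first, then the PCR mix, then the oil.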